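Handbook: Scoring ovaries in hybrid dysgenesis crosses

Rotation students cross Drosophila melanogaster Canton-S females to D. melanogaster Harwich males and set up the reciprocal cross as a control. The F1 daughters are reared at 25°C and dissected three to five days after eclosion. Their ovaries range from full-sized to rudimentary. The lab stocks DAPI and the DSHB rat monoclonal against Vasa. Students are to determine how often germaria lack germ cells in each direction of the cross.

Use the stocked monoclonal. It gives falsely empty germaria in melanogaster–simulans hybrids because it cannot detect simulans Vasa, which may be the only form detectable early in their oogenesis. Canton-S and Harwich are both melanogaster, so their daughters have no simulans allele and the routine stain is appropriate.

1. Collect females of matching age from both crosses, keeping the rearing temperature the same. Both age and temperature affect the dysgenic phenotype and could confound the comparison.

2. Dissect in PBS and retain ovaries of every size. Discarding the tiny ones would remove the most affected tissue. Record separately any ovary too rudimentary for individual germaria to be distinguished.

3. Fix for 30 minutes in 3.7% formaldehyde, wash in PBS with detergent, and block. These steps preserve the cells, admit the antibodies and reduce background.

4. Incubate with rat anti-Vasa at the lab's established dilution, wash, and apply a matching fluorescent secondary and DAPI. Process both crosses together so that batch differences do not resemble biological ones.

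5. Inspect the reciprocal daughters first. Their germaria should contain clear cytoplasmic Vasa staining, which shows that the procedure worked. Repeat the batch if they do not.

6. Locate germaria by DAPI and image their full depth. Searching in the Vasa channel would overlook empty ones, while a single plane could miss a surviving cell.

7. Score coded images, calling a germarium occupied if it contains at least one Vasa-positive cell. Coding keeps expectations from influencing borderline calls. This score does not count stem cells, since Vasa also labels their descendants.

8. Divide occupied germaria by all germaria scored for each female, and subtract from one to obtain the empty fraction. Compare crosses using females as replicates, because germaria from one animal are not independent. State the antibody and sampling rule, and interpret negative germaria in well-stained preparations as germ cell loss.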